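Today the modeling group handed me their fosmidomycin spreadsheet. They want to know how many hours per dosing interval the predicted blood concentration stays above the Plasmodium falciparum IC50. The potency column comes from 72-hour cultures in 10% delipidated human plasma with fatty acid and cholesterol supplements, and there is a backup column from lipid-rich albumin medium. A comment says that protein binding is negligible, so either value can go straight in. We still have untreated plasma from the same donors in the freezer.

My answer depends on the threshold, and theirs is probably too low, which would overstate the hours covered. Negligible binding tells me the drug is available. It doesn't tell me what else the parasite can live on. As little as 10% intact plasma lets it scavenge enough prenol, presumably geranylgeraniol, to need about three times more fosmidomycin than after delipidation.

Could I call either column an intrinsic potency without salvage? No, because lipid-rich albumin carries geranylgeraniol, and some salvage seems to persist in stripped plasma too.

For a draft, I'll run the model at both the delipidated IC50 and triple that value. With simple exponential elimination, tripling the threshold removes log2(3), or about 1.6 half-lives, from the time taken to fall below it, provided the peak exceeds both thresholds.

That multiplier is only loosely established, so I'll request concurrent curves in each donor's whole and delipidated plasma, the latter dialyzed and resupplemented. I'll average the paired ratios on a log scale to check it, then enter the measured whole-plasma IC50s.

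I must label the output as time above a culture threshold. I can't extrapolate from 10% plasma to blood, and an effect of salvage on treatment in patients is unproven.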